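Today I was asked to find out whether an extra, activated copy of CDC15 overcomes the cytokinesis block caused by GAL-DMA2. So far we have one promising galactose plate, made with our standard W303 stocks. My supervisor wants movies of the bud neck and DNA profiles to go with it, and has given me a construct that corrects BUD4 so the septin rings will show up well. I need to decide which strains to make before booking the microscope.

I should run the experiment with both corrected and native BUD4, and judge rescue separately in each. Bud4 stabilizes split septin rings, but restoring it can also change suppression. With excess Dma2, hyperactive Tem1 rescues septin clearance and growth under either allele, while DNA profiles show rescued division only under W303's truncation. Correcting everything could make me undersell Cdc15. Correcting only the movie strains could make me claim complete rescue for cells that never achieved it.

1. I will make the parent, GAL-DMA2, activated CDC15 and the combination with each allele, giving eight strains. A bud4 deletion cannot stand in for the truncation, because it largely removes the septin block by itself.

2. Every strain gets Shs1-mCherry and Myo1-GFP, so tags cannot explain a difference.

3. I will spot all eight with and without galactose. Uninduced liquid cultures need checking too, since full-length Bud4 can harm some Dma2 strains before induction.

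4. For cytometry, I will arrest all eight in G1, add galactose, release 30 minutes later and sample into the second cycle. Recovery of 1C shows division, and buildup of 4C shows replication in unseparated cells.

5. At roughly two-minute intervals, I will film the corrected four plus at least the two truncated strains carrying GAL-DMA2. Splitting normally leads constriction by only four to five minutes.

6. I will label collars split, cleared or persistent, since rescued cells often shed septins without forming two rings. Constriction is a separate call. Rebudding will distinguish failed cytokinesis from mitotic arrest.

7. After confirming the unsuppressed defect under each allele, I will assemble clearance, constriction, division and growth within each background, then compare. Constriction without 1C would suggest trouble in septation or separation. Our plate only shows proliferation over days.

The effect is unexplained, is known from cells with weakened mitotic exit signaling and does not affect every suppressor. These strains will show whether it applies to mine.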